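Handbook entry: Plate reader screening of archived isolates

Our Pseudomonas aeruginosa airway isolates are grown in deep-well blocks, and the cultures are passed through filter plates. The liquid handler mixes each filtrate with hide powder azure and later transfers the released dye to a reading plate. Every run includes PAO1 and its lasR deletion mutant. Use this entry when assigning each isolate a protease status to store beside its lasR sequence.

1. Assign status from casein and elastin degradation. Clinical lasR mutants can release normal amounts of hide dye even when the PAO1 controls separate perfectly.
2. Dilute filtrates to one harvest OD600 equivalent, so growth differences do not mimic protease differences.
3. Include sterile medium and heated filtrate to establish background. Add clinical parent and mutant pairs, because evidence on substrate reliability is limited and needs checking locally.
4. Put 30 µL on a 6 mm disk on skim milk agar for 16 hours at 37°C, then record clearing diameter minus 6 mm. This reports several LasR-regulated enzymes.
5. Digest Elastin-Congo Red with the same filtrate, centrifuge, and read the supernatant's blank-corrected A495. This mainly reports LasB.
6. Convert both readings using wild-type dilutions, since zone size is not proportional to enzyme concentration.
7. Set thresholds between proficient and deficient controls, hiding isolate genotypes to prevent bias.
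8. Enter "intact" when both activities remain and "reduced" when both are low, whatever the hide well shows. Repeat borderline or split results, and record lasting splits by substrate.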